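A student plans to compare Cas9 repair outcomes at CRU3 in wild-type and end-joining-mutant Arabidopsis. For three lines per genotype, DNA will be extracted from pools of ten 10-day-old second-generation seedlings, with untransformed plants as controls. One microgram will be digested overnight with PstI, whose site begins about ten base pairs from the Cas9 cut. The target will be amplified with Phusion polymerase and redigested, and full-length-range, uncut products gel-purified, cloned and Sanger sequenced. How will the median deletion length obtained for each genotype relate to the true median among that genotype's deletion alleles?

At first sight, PstI digestion simply removes unedited DNA, so the sequenced clones should represent each genotype's deletions and give its true median.

However, an allele survives digestion only if it has lost the PstI site, which begins about ten base pairs from the cut. A deletion must extend at least that far in the right direction, and a symmetrical one must span roughly twenty base pairs. Deletions of a few base pairs, which are common products of normal end joining, leave the site intact and are discarded with the unedited DNA. Very large deletions are also lost, through missing primer sites or gel selection, and this pushes the other way.

The measured medians therefore describe a selected subset. The wild-type median will very probably be a substantial overestimate. If the mutant makes mostly longer deletions, its median will be inflated less, or even underestimated if many exceed the gel window, so the difference between genotypes could shrink. Sequencing amplicons from undigested DNA, without narrow size selection, would give a fairer comparison.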